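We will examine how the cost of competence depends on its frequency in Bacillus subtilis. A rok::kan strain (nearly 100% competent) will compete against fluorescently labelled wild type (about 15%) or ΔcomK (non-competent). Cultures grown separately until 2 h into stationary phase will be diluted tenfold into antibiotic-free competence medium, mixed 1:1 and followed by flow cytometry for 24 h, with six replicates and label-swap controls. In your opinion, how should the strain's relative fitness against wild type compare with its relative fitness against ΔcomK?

Let's start at the dilution. Fresh medium offers about 3.3 doublings, and competent cells sit out the early ones. Nearly all the rok cells pause, whereas about 85% of wild type and all the ΔcomK cells can resume growth promptly.

Now we ask what else each ingredient does. Rok represses many genes besides comK, including ones for secreted and antimicrobial products, so deleting it could change fitness independently of competence. The kanamycin cassette may add a small burden even without antibiotic. But we carry both changes into both pairings. To reverse the comparison, they would have to affect wild type and ΔcomK differently enough to outweigh the 15% difference in growing cells, and we have no particular reason to expect that. They do limit how much of the absolute cost we can assign to competence.

The fluorescent label could slow its carrier, but it is shared by both competitors and the swaps expose its effect. The competence medium also permits uptake of marker DNA from lysed cells, but roughly a percent or less of transformants, with no selection, will barely move our counts.

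So we expect the rok strain to lose in both pairings, with higher relative fitness against wild type than against ΔcomK, because wild type pays part of the same cost. The gap should be modest: roughly, the final rok-to-competitor ratio could be up to 1/0.85, or 1.2 times, higher against wild type. Assigning the whole rok deficit to competence would need a rok ΔcomK comparison.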